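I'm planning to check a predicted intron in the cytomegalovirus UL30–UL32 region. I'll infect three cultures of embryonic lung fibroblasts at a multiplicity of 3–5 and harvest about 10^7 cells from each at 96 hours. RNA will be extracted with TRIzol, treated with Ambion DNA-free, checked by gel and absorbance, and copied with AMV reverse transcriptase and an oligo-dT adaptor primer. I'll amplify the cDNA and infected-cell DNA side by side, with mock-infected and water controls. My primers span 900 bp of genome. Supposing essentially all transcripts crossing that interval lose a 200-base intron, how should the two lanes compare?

Infected-cell DNA contains the unspliced viral genome, so it should give 900 bp. Provided both primers lie in retained exons, removing the intron shortens the cDNA product to 700 bp, a difference easily resolved on agarose.

The main risk is viral DNA carried into the RNA, since genomes are abundant at 96 hours and neither mock nor water controls would reveal them. To make the transcripts look unspliced, however, surviving DNA would have to rival or outnumber the spliced cDNA. TRIzol partitions most DNA away from the RNA, DNase removes most of the remainder, and PCR tends to favour the shorter product. Unless the region is very weakly transcribed, carryover should give at most a minor 900 bp band, and it cannot explain a correctly spliced product. A reaction without reverse transcriptase would show whether any such band came from DNA.

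The DNA lane should therefore show one band at 900 bp and the cDNA lane a dominant band at about 700 bp in all three cultures, with mock and water lanes blank. A faint 900 bp band from residual DNA or unprocessed RNA would not change that reading. Sequencing the shorter product would establish the exact junction.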